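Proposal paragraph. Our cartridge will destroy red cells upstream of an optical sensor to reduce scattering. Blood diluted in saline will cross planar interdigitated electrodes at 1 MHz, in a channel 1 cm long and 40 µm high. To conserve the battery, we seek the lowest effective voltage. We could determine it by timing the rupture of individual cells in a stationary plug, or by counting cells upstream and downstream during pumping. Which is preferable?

Review. The options differ in whether the targets may stay wherever the treatment puts them. When a stress is concentrated in narrow zones and also expels things from those zones, a sample left alone largely evades it.

In a stationary plug, negative dielectrophoresis will shift red cells from the electrode edges to the weak field above the centres. They survive there at settings that fully lyse a stream forced over successive edges. The authors would overstate their power budget, and might abandon battery operation needlessly.

They should use the second option, and map voltage against speed. Begin with steady flow at 1–2 mm/s, giving transits of 5–10 seconds, and apply the maximum voltage. After several transits, require continued arrivals upstream, no cells downstream and no accumulation between. Cells should reappear when power is cut. Decrease in roughly 1 V steps until some survive, cooling between runs and excluding outlet temperatures near 50 °C. Because faster flow demands more voltage, the battery should be sized from the threshold at the cartridge's fastest working speed.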